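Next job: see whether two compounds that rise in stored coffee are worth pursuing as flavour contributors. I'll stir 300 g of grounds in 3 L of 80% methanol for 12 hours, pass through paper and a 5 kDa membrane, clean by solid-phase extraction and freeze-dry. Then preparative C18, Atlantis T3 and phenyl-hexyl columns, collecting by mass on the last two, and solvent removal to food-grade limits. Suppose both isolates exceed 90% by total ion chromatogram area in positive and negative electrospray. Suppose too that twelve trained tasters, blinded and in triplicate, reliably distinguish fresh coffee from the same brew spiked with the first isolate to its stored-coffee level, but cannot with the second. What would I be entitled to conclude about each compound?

The first compound is worth pursuing as a flavour contributor, since raising it to its stored-coffee level perceptibly changes the brew. The second made no detectable difference on its own, at that level and with this panel, so it drops down the list.

Ion chromatogram area is not purity by weight, so could something that ionises poorly be what the tasters noticed? The obvious candidates in coffee are poorly placed to survive. The membrane removes large melanoidins and polysaccharides, solid-phase extraction removes salts and sugars, lipids separate readily on reverse phase, and drying strips solvents and much of the aroma. A contaminant would have to follow the target through three columns of differing selectivity, stay inconspicuous in both ion modes, and still be tasted over coffee at the small dose carried in with the spike. That combination is too unlikely to change the decision. The second isolate also went through the same process without a detectable effect, which argues against a taste from solvents or columns. A modest purity error would mainly leave the spikes slightly low.

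The test establishes a difference, so it does not yet say that the first compound tastes stale or how much of the storage change it explains. Likewise, the second could still contribute in combination with others. I'll take the first forward to structural identification and descriptive tasting across its natural concentration range.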